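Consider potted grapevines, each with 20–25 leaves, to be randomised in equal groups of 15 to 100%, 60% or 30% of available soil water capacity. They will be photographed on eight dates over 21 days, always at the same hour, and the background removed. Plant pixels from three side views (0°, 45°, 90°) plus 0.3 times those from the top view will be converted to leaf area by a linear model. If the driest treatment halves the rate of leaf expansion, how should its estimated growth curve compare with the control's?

What the camera records is projected plant area, so I need to ask whether overlap or leaf angle could hide or imitate a growth difference.

Overlap increases as a canopy fills, which would make me underestimate the larger controls more and narrow the gap. Suppose, as a rough illustration, that both groups start at 100 units and the controls reach 160 while the driest vines reach 130. To erase that difference, the controls would need to be undercounted by nearly 20% more than the dry vines. With only 20–25 starting leaves, three side views and a top view, I would expect a much smaller differential error. The average overlap is absorbed by the linear calibration.

Drought also makes leaves droop or fold, which could reduce pixels without any change in area. However, a drooping leaf tends to lose area from above while gaining it from the side, so the combined views partly compensate, and photographing at the same hour limits daily variation. If expansion were unaffected, I would expect posture to produce mainly a modest offset as the soil dried, whereas halved expansion gives a gap that keeps widening over the eight dates.

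I therefore expect the estimated curves to start together and diverge once the water deficit takes hold, with the 30% group rising at roughly half the control slope. By day 21 it should have gained about half as much leaf area, although its total area will be well above half the control's because both began with established canopies. Overlap and tilt may shift that ratio slightly, but should not change the reading.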